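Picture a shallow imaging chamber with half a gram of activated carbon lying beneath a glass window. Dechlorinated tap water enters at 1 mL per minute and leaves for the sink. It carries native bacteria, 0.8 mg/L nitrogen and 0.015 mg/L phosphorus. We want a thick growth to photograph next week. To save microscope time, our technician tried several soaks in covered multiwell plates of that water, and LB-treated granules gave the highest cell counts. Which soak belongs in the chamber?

The usual move is to carry the plate winner forward, but a well gets only one helping of minerals. LB wins there because it brings nitrogen and phosphorus. Our chamber receives fresh minerals every minute, while sucrose stays adsorbed long enough to be used with them.

So work out the cumulative supply, which is concentration × flow × time ÷ dry carbon mass. Eight days delivers about 11.5 L, or 18 mg nitrogen and 0.35 mg phosphorus per gram. A preload of 10 mg substrate carbon needs roughly 1.2 mg and 0.26 mg, probably less. We have enough of both, so sucrose could give several times more biofilm than LB.

Shake our half gram in 25 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature, rinse briefly and start the flow. Book the microscope near day eight, because biomass declines after its peak. These expectations come from columns fed one groundwater, so check them with LB-loaded and unloaded chambers under the same flow, counting cells per dry gram after identical sonication.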